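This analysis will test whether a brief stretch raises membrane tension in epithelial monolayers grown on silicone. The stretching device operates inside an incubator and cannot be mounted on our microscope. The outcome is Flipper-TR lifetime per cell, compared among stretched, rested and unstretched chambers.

Stretch can lengthen the probe's lifetime, but recovery during transfer could erase the change. Because such differences can outlast fixation, we will stain cells alive and fix them while still stretched, using 4% paraformaldehyde for 15 minutes at room temperature. We will estimate relative lifetime shifts against identically fixed unstretched chambers, without calculating absolute tension. As preservation is unproven in this system, cells fixed while swollen in half-strength PBS must read above fixed isotonic controls. Otherwise, we will treat a null result as uninterpretable and repeat with earlier fixation.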